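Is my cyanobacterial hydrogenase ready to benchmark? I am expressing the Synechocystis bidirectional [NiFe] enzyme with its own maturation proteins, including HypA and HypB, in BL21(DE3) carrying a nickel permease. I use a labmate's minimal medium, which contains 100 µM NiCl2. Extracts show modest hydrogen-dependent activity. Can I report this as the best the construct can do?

You could be blaming the construct for a limit set by the medium. Even with a permease, 100 µM nickel can help IPTG-induced Cupriavidus regulatory hydrogenase, yet it depresses the autoinduced soluble enzyme, for which 1 µM suffices. The reason is unknown and labs report mixed outcomes, so check yours directly. Grow three cultures each at 0, 0.3, 1, 5, 25, 100 and 500 µM, changing nothing else. Measure growth and activity per milligram, then benchmark at the lowest concentration giving peak activity.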